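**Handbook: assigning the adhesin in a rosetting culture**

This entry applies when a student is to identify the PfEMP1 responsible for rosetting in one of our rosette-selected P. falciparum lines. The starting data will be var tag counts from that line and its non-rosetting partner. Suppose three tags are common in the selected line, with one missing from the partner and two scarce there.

1. Keep all three. The adhesin can be weakly transcribed in the partner while an exclusive variant stains nearly every mature infected cell, although only one cultured line is known to behave this way.
2. Test each NTS-DBLα for binding to uninfected erythrocytes, with binding and non-binding controls, because staining does not show function.
3. Compare IgG against each for rosette disruption, with irrelevant and non-immune IgG to reveal nonspecific effects.
4. Retain every binder, since antibodies sometimes fail to block. Drop variants failing both assays when another passes, and assign the adhesin by function.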